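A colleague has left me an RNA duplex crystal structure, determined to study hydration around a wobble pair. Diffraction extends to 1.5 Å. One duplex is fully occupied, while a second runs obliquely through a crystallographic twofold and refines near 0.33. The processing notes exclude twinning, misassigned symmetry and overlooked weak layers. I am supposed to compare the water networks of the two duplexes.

Picking waters at a low contour would be unsafe, since a peak beside the second duplex could be an atom of its superimposed mate. I want those images apart first.

I will construct a temporary cell three times longer, along an axis where the existing symmetry permits duplex, flipped duplex and gap without clashes. If that is a, I reindex to (3h, k, l). The model gets three translated ordered duplexes and one troublesome duplex, all at full weight.

Above all, my free-R column has to cover the unobserved reflections as well, with old flags untouched. REFMAC5 will then put calculated structure factors into those gaps and resolve the orientations.

I will rebuild the second duplex and just one ordered copy, recopying the latter before each NCS-restrained refinement. Afterwards I will fold everything into the true cell, remove duplicates, assign 0.33 to the second duplex and its waters, and refine against the original data for deposition.

The method has little track record and its maps echo the model, so I will judge waters by hydrogen bonding and the final difference map.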